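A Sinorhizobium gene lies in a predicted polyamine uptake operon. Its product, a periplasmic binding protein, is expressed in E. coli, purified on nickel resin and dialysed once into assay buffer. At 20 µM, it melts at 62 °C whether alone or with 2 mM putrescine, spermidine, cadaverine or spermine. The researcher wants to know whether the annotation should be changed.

**1. What would be wrong with rejecting the annotation now?**

It would treat a possible false negative as proof. E. coli makes polyamines, which may still occupy the protein. Although equilibrium theory predicts stabilisation by excess ligand anyway, a true ligand can give no shift before stripping and about 10 °C afterwards.

**2. Why might the one dialysis have been insufficient?**

Released ligand binds again. The fraction free to escape is roughly KD/(KD + [empty protein]). Supposing a KD of 0.05 µM and half occupancy, this is 0.05/10.05, so removal is about 200 times slower than for an unbound solute.

**3. Which experiment should come next?**

The researcher should dialyse against about four fresh, briskly stirred baths in succession, then repeat the same four polyamines. Shifts of about 2 °C or more merit calorimetry. If none appears, the next step is unfolding in 6 M guanidine hydrochloride, refolding through two dialyses, filtering and rescreening protein that melts cooperatively. Recovery is documented for only a few proteins and is not guaranteed.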